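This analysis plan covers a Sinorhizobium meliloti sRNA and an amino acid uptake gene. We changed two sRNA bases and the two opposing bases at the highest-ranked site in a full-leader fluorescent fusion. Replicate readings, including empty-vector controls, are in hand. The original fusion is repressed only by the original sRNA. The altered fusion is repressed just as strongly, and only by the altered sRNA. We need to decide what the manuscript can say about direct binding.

We will analyse the existing constructs as a standard compensatory test. Additional sites become a concern when rescue fails or wild-type repression persists, because the same sRNA bases may have another, unrepaired partner on the message. Here, changing one site switched specificity completely, so no further reporters are needed.

For each fusion, we will divide empty-vector fluorescence by fluorescence with each sRNA and report the ratios with their uncertainty across biological replicates. The manuscript will state that the reciprocal switch establishes direct pairing at the tested site.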